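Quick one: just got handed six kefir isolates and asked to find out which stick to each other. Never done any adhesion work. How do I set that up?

Use a coaggregation assay, testing each isolate alone and all 15 pairs for settling.

Grow them to early stationary phase, typically at 30°C in MRS for lactic acid bacteria or YPD for yeasts. Wash twice and resuspend in PBS at OD600 0.6. Mix 2 mL of each partner, alongside 4 mL single controls, vortex, and leave undisturbed at room temperature. Read the OD just below the surface at 0, 2 and 5 hours.

Percent aggregation is 100 × (1 − final OD/starting OD). Pairs that clear faster than both partners alone are your best candidates. Confirm mixed clumps microscopically, since yeasts sink anyway, and repeat with three independent cultures.

If nothing sticks, try acetate buffer at pH 4.5 with 1 mM calcium chloride, which is closer to kefir conditions.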